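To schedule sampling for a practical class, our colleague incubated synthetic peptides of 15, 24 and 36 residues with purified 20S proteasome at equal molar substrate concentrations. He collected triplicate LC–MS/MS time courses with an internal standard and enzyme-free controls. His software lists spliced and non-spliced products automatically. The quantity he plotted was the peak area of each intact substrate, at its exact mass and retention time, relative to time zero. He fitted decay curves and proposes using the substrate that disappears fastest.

His approach is sound. A panel of unequal lengths causes trouble when the outcome is the spliced share of unique products. Short substrates yield proportionally more products retaining an original end, and those are spliced more often than internal products. Fragments of synthesis impurities can also be miscounted as splices. That kind of comparison requires separate terminal and internal counts and a search for faulty precursors.

Here the measurement is the loss of intact substrate. A molecule leaves that peak whether it is simply cleaved or goes on to be spliced, and no product count enters the calculation. A deletion impurity has a different mass and does not contribute to the selected signal. Classifying products or ordering second syntheses to validate junctions would not change his answer.

He can finish with the ordinary kinetic analysis.

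1. Confirm with a dilution series that each substrate's signal lies within the linear range of the instrument.

2. Divide each peak area by the internal standard area, and then by the corresponding ratio at time zero. This gives the fraction remaining and allows comparison between peptides that ionize differently.

3. Check that the enzyme-free signal remains steady. A decline there could indicate adsorption, precipitation or chemical instability.

4. Fit each replicate to fraction remaining = exp(−kt), and inspect the residuals. Where the fit is adequate, calculate the half-life as ln(2)/k. Otherwise, read the time to half depletion from the curve.

5. Report the mean and spread across replicates, together with the temperature, buffer and concentrations of enzyme and substrate.

6. Select the fastest substrate, provided students can comfortably take several samples before and after its half-life.

The ranking applies to these three peptides under his conditions, which is all the class requires. Once the routine checks pass, he should go ahead with his choice.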